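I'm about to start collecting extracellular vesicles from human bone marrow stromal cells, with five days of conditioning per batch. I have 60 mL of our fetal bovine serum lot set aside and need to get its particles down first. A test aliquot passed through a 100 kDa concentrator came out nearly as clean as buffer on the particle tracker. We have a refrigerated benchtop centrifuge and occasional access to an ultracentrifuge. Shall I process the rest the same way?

I would precipitate it with polyethylene glycol (PEG). Your tracker cannot show that the concentrator also takes out close to nine tenths of the protein, along with much growth factor activity. Stromal cells may stay alive yet multiply poorly in that filtrate, even at 10%. PEG gives comparable depletion while sparing about half the protein.

Stir 15 mL of sterile 50% w/v PEG 6000 into your 60 mL to reach 10%. After a night at 4°C, centrifuge for 30 minutes at 1,500 × g. Discard the pellet, sterile-filter the liquid, and supplement your medium with 5% of it, equivalent to 4% starting serum.

The recipe has little independent support, so count your cells across all five days beside a 4% untreated control. Carry cell-free medium through your isolation and subtract its particle count to estimate yield. Any functional assay needs that blank and a PEG-only control, since up to 0.5% PEG remains and its effects on vesicles are untested.

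Should PEG be unsuitable, dilute serum to 25% and ultracentrifuge it for 18 hours at 120,000 × g, accepting more bovine particles.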